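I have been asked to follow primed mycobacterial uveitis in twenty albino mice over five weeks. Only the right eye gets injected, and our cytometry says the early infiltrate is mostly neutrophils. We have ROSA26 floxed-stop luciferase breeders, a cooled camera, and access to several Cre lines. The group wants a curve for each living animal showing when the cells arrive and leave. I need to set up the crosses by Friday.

My instinct is S100A8-Cre, for its neutrophil specificity. But I need an eye that outshines its surroundings, and that line can show no dependable difference between eyes even when one is full of neutrophils. Glowing skin may hide the signal, though that explanation is untested. I will cross LysM-Cre instead. It marks myeloid cells broadly, so cytometry must supply the neutrophil share.

Background also shifts between sessions, which means a rise over baseline could exaggerate disease. I will dilate the pupils, cover the ears and snout, and image ten minutes after luciferin, averaging three exposures of about three minutes. Each session then gets D = (right eye flux − left eye flux) / flux from fur atop the head. That is a relative measure, and it includes periocular inflammation.

The evidence for this driver preference is thin, so a pilot comes first. I want D above baseline and sham values, timing that matches cytometry, and uveitis confirmed by optical coherence tomography. If contrast is missing, I will image cleaned, excised globes. A difference seen only there would suggest masking.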